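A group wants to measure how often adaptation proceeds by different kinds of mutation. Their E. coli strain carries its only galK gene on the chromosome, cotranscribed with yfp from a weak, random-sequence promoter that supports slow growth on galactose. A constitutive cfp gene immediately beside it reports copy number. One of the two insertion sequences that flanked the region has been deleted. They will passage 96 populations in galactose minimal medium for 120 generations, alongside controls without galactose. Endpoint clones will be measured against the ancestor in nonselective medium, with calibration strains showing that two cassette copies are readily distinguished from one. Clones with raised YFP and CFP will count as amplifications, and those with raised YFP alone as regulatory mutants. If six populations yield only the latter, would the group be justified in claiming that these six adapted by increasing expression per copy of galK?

Raised YFP with unchanged CFP tells me that the cells make more of the galK reporter without making more of its neighbour. Measuring clones against the ancestor in nonselective medium makes a temporary response to galactose unlikely, and a general change in cell size or growth should affect both colours. The calibration shows that a duplicated cassette would be noticed. Amplifications can collapse without selection, but that would lower both signals, so it would not explain persistently high YFP.

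The claim, though, concerns copies of galK, and CFP counts copies of cfp. Must the two always be amplified together? With both insertion sequences present, recombination between them would usually copy the whole region. With one deleted, that route is largely closed, and the remaining amplifications can arise at short repeats or other junctions with no fixed position. One boundary could fall so that galK and yfp are copied without an intact cfp.

The closeness of the genes makes that boundary a small target, but these populations are under selection for 120 generations, which can bring rare events to prominence. Selection rewards extra galK and gives nothing for extra cfp. Once a short duplication exists, it can expand readily by homologous recombination. Such a clone would have high YFP and ancestral CFP, and would be scored as regulatory even if expression per copy had not changed. The calibration strains carry whole cassettes and would not expose this, nor would populations grown without galactose.

Promoter mutations remain a very plausible explanation, since a weak random sequence can often be improved by a single substitution. Still, six populations out of 96 is few enough for an uncommon route to account for several, and each mistake would move a population between the very categories being counted.

I would not yet make the claim. I would measure galK copy number directly in those clones, by quantitative PCR against a distant single-copy locus, and claim increased expression per copy wherever galK proves still to be single.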